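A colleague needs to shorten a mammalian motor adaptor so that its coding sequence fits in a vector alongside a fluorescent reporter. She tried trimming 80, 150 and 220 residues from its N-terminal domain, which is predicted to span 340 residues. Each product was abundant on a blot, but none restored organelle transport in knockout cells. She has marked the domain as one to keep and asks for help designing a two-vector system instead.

All three cuts land inside the predicted fold. Each leaves a fragment that could disable an otherwise working adaptor, however abundant it is, so deleting more might restore transport. Before committing to two vectors, she should remove the whole domain, trying several endpoints just past residue 340, and measure transport against full-length and empty-vector controls. Recovery is not guaranteed, but if it is reproducible and strong enough for her purpose, one vector will do in these cells. Her present constructs cannot settle whether the domain must stay.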